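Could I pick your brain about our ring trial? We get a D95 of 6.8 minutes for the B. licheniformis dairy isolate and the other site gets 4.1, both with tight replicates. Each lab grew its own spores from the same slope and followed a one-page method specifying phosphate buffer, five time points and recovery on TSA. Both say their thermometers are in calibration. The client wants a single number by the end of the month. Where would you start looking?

I'd start with the spore crops, since sporulation medium, temperature and washing can easily explain that gap. Lightly washed Bacillus spores can outlast purified ones from the same harvest, so compare cleanup steps and look for debris under phase contrast.

1. Swap suspensions and have both labs run both crops as supplied. If the difference follows the crop, it's preparation. If it follows the lab, it's heating or recovery.
2. During those runs, log temperature inside a sample tube with a shared probe. About 2 °C would explain everything, and calibration won't reveal slow warm-up or shallow immersion.
3. If temperatures agree, match buffer pH, cooling, TSA lot and incubation, and fit both datasets identically.

For the client, report the value from one shared crop under the agreed method, stating the conditions (including how the spores were grown and washed) and range. If time runs out or the crops really differ, give 6.8 minutes as the more conservative result, disclosing the 4.1.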